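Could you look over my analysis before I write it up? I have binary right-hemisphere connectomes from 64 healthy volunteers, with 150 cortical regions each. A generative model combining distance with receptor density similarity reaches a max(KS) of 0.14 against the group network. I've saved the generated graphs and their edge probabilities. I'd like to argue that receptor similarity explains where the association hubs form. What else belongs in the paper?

Make long-edge recovery and regional degree agreement your primary results. Your 0.14 speaks mostly to short-range organization: relocating short edges disrupts clustering and drives up max(KS), whereas relocating long ones costs less but changes the hubs more.

Split edges at 30 and 90 mm. In each band, give shared edges over empirical edges, and false edges over generated edges. Then calculate the Spearman correlation between modeled and observed degrees. Both that correlation and max(KS) should fall within the range for pairs of your volunteers at matching density.

To interpret the score, gradually move the group network's edges to empty positions of similar length, once each. Average about 30 runs apiece in ascending, descending and random length order, following every KS component and degree correlation.

Next, refit with distance alone and with smoothed random maps replacing the receptors. Finally, ask whether your most probable edges beat the connection density within 10 mm windows. If the long ones don't, change the rule and hold back the hub claim.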